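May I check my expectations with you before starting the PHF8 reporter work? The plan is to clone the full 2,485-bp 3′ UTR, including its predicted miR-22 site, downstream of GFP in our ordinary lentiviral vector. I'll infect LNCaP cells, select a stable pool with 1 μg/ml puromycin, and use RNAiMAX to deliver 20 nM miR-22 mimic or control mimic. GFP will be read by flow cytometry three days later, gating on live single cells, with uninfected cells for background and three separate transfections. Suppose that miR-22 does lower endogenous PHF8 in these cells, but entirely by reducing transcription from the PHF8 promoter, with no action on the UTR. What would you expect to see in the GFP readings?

Your reporter relies on GFP being transcribed from the vector's promoter, with the UTR as its only link to PHF8. Repression of the endogenous PHF8 promoter therefore has no direct route to it.

The mimic could still lower GFP through a chance site in the vector transcript, an effect on its promoter, or reduced protein synthesis. To resemble convincing targeting, that would need to be a reproducible drop of roughly 20% or more. Nothing you describe makes this likely: the control mimic accounts for transfection stress, and live-cell gating removes most effects of toxicity. Slower growth could shift fluorescence slightly, even upwards, because stable GFP is diluted less.

Lentiviral vectors also assume that the insert can be transcribed through to the downstream LTR, whereas a full UTR may carry its own polyadenylation signal. In the forward orientation, that can truncate packaging transcripts and lower titre. Some readthrough normally occurs, however, and selection recovers the transduced cells. This might make the pool harder to establish, but both mimics go into the same pool, so it would not create a difference.

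I would expect essentially overlapping GFP distributions, both above uninfected background, with a miR-22 to control ratio of median fluorescence near 1. Endogenous PHF8 mRNA and protein should fall in those same cells, and measuring that will confirm the mimic worked. Unchanged GFP would argue against action through the UTR, although it would not by itself prove promoter repression. If GFP unexpectedly falls, test a seed-mutant reporter before calling it direct targeting.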